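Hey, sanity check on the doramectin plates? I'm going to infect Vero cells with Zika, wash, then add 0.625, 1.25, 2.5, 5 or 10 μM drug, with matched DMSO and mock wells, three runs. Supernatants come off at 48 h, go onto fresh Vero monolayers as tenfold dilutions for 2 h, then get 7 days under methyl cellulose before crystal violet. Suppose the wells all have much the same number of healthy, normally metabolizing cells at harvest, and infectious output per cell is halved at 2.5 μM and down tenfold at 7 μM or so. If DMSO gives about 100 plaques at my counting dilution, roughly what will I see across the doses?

Let's start with what differs between the treated and DMSO supernatants besides the amount of virus. Cell number and health match, so we aren't mistaking lost producer cells for inhibition. The treated samples do carry doramectin onto the assay monolayers, though, and the DMSO control can't cancel that.

So how much gets across? Zika from Vero cells at 48 h typically needs something like a thousandfold dilution or more to give 100 plaques. That takes our top dose from 10 μM to 10 nM or less, at least 250-fold below the half-effect concentration. Even a hundredfold dilution leaves only 0.1 μM, and the overlay lowers it further. Doramectin is lipophilic and may linger in cells, but we would need close to undiluted supernatant for carryover to be a serious concern. Plaque counts should therefore track infectious output.

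Now we can draw the curve. We have 50% remaining at 2.5 μM and 10% at 7 μM, which gives a Hill slope of ln(9)/ln(2.8), or about 2.1. Our expected count is then 100 divided by [1 + (dose/2.5)^2.1].

At the same counting dilution, we should see roughly 95 plaques at 0.625 μM, 80 at 1.25 μM, 50 at 2.5 μM, 19 at 5 μM and 5 at 10 μM, with none in mock wells. The lowest dose will probably look like DMSO. For the top dose, we'd get a better titer from the tenfold less dilute well, which should have about 50 plaques.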